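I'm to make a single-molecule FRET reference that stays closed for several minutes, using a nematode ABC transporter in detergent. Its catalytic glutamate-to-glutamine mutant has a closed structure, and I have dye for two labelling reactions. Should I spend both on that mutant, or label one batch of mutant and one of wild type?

The first option stakes everything on shutting a single pathway, and processes often carry on through another. Malaria parasites withstand a block on isoprenoid synthesis better when they can scavenge a substitute from plasma.

My mutant loses hydrolysis, but could still open by undoing closure. The structure tells me only that closed molecules are common. I might get minutes, as with mutant TmrAB, or waste the dye on something like mutant bovine MRP1, which reopens in about 30 seconds just as wild type does.

Since the mutation may buy no time, I'll label both. With 5 mM Mg-ATP and saturating substrate throughout, I'll image mutant, wild type, and wild type plus 1 mM orthovanadate. Vanadate may leave most molecules open, so I'll measure occupancy as well as dwell time, and keep only a trap that clearly outlasts plain wild type.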